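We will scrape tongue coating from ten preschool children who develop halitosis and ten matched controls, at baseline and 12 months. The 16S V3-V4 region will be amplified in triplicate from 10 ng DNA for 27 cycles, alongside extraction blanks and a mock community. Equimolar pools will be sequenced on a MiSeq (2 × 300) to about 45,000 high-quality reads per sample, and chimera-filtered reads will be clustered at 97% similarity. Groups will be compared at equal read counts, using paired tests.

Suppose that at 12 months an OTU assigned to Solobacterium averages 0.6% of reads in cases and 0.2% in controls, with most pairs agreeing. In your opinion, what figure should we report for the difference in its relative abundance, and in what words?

Amplicon sequencing estimates a taxon's share of the community by counting its reads, so the precision depends on how many reads that taxon receives. At 45,000 reads per sample, 0.6% is about 270 reads and 0.2% is about 90.

Could this depth be too shallow for a minor member of the tongue community? Random sampling error on those counts is roughly 6% and 11% of their values in a single sample, which is small beside a threefold difference and smaller still when averaged over ten children. Depth would matter for taxa represented by a handful of reads, but this OTU is well clear of that range. Both groups are also compared at equal read counts, so neither has a detection advantage. Deeper sequencing would leave the estimate essentially unchanged.

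The figure to report is therefore a threefold higher mean relative abundance, together with the absolute difference of 0.4 percentage points. Avoid "0.4% higher", which is ambiguous. Add the confidence interval, the number of pairs agreeing and the paired test result, adjusted for multiple comparisons if this OTU was one of many screened.

Suitable wording would be: "At 12 months, the mean relative abundance of an OTU assigned to Solobacterium was about three times as high in the tongue coating of children with halitosis as in matched controls (0.6% versus 0.2% of reads, a difference of 0.4 percentage points), and was higher in the case in [n] of ten pairs."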